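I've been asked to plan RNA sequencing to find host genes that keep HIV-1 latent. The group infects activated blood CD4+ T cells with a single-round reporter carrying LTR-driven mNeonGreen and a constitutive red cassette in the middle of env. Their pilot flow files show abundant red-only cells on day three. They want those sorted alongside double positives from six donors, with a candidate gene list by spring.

My gene list will only be useful if red-only means latent. Here the cassette sits in the tat/rev intron, so those cells might just be short of Tat and Rev. I could spend the whole budget seeking host explanations for a vector fault.

The effect hasn't appeared consistently across labs, so I'll first transfect this plasmid and its parent and compare spliced tat/rev, using gag for normalization.

For the sort, I want the cassette behind the second exons of both genes, with env still disabled by an internal deletion. That costs Nef. I accept the trade, though I must mention that its consequences in primary cells are uncertain.

Dose also changes who lands in my gates, since heavier infection leaves proportionally fewer silent cells. I'll titrate both versions, compare double positives over total red at matching percent red, and use one infection level for all donors.

Day three also seems early, as many cells may merely be slow to turn green. I'll track them past day five before booking the sorter.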